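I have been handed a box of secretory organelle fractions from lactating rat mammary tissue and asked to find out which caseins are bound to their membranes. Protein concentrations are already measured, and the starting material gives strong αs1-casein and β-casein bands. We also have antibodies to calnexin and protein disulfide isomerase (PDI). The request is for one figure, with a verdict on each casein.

A quick carbonate wash could have me calling β-casein membrane-bound when it was merely left behind. At pH 11.2, even with saponin, DTT and 1 M KCl, these organelles keep a minor but visible share of their contents. Some of that floats, so a gradient would not rescue me. I need to disperse the casein micelles as well as open the membranes.

I will work at 4°C with protease inhibitors and carry an unpermeabilised control throughout.

1. I dilute 100 µg of protein five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. This is the decisive step. I must not raise the Tween, since 1% removes some bound αs1-casein.
2. After 30 minutes, I spin at 110,000 g for one hour and save the supernatant.
3. I wash the pellet for 15 minutes in 10 mM HEPES pH 7.4 and spin again.
4. I resuspend it in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA.
5. I add 1.5 ml of 80% sucrose in that buffer, giving 60%, and overlay 2 ml of 40% and 0.5 ml of 10%. These membranes rise poorly in ordinary 5–40% gradients.
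6. I spin at 35,000 g for 15 hours and take 1 ml fractions from the top. The first three hold the floating membranes.
7. I blot the supernatant, every fraction and the pellet.

Calnexin should float, and essentially all PDI should be in the supernatant. Lingering PDI means incomplete extraction. That check matters because the buffer's advantage rests on qualitative rat blots. I expect some floating αs1-casein and no detectable β-casein in the gradient.

My legend must say that retention could reflect binding to either lipid or another protein, and that release does not rule out weak binding in vivo.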